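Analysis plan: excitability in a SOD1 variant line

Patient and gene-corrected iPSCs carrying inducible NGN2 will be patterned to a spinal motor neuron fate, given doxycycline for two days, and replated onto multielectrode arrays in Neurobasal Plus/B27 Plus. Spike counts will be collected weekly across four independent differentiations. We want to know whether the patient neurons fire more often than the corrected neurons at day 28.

The culture schedule needs no amendment. Direct replating into Plus is a problem when NGN2 neurons are meant to represent forebrain, because it moves them toward a posterior identity. Those cultures first need a week in standard Neurobasal with retinoid-free B27. Our cells are spinal motor neurons, which are posteriorized on purpose and express their intended markers in Plus.

Both lines will therefore receive Plus from replating onward. We will average day-28 firing rates by line within each differentiation and report the paired patient-minus-corrected difference with its confidence interval.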